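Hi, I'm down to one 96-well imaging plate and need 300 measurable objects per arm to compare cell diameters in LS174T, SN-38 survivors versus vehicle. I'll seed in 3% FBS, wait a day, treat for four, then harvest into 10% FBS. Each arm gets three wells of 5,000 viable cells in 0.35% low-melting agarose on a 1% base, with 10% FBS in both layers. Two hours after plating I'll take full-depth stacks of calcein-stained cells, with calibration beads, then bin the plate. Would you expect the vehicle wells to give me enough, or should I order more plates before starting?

Three wells of 5,000 viable cells put 15,000 cells in each arm, so 300 measurable objects is a yield of 2%. What could remove the other 98%?

In a soft agar colony assay, seeded cells and countable objects are very different things, because only some cells grow, and that fraction depends on serum and treatment history. Here the objects are the seeded cells themselves, imaged after two hours. They need only stay intact and retain calcein, so cloning efficiency has no bearing on the count.

Are vehicle cells and survivors equivalent at harvest? Probably not. After five days in 3% FBS, the vehicle culture may be crowded or slowing, while the survivors may be enlarged and fragile. But both are counted as viable cells after harvest, and both go into 10% FBS, including both agarose layers. Earlier differences in growth therefore do not reduce the number plated. A poor harvest would also be apparent before you touched the imaging plate.

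Will every cell be a separate object? LS174T tends to clump, and the denser vehicle culture may dissociate less cleanly. Even if only one cell in five were a measurable singlet, though, you would have 3,000. Crowding within the gel is unlikely to matter, since 5,000 cells occupy a tiny fraction of tens of microlitres.

Does position in the well matter? Larger cells may settle further before the agarose sets, so a single plane could miss cells and bias diameters. Full-depth stacks capture them wherever they lie, and the beads provide a size reference. Nor do you need the entire well. Each has about 32 square millimetres of floor, giving roughly 150 cells per square millimetre through the depth. Even at that pessimistic singlet rate, three or four square millimetres per well would reach your target.

I would expect the vehicle wells to give you comfortably more than 300, and the experiment uses just six of your 96 wells. Start with the plate you have, without waiting to order more.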